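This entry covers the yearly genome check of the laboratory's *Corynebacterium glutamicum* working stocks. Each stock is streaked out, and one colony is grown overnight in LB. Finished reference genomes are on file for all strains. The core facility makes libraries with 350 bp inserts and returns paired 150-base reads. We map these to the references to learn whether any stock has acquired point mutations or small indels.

Use ordinary bead beating. Its tendency to shear DNA to 2–8 kb matters when long-read work requires about 20 kb. That situation calls for mixed detergents and DTT with Zymolyase, a yeast-lysing preparation that also contains protease. Here the inserts are 350 bp, so sheared DNA is amply long.

1. Pellet the culture and remove the medium, so that it does not dilute the lysis buffer.
2. Resuspend the cells in the kit's buffer and beat them at the setting for Gram-positive bacteria, because their envelope resists detergent alone.
3. Centrifuge and transfer the supernatant, since beads and debris can clog the column.
4. Treat with RNase A, then bind, wash and elute as the kit directs, to remove RNA, protein and salts.
5. Quantify with a fluorescent DNA dye, because leftover RNA inflates absorbance readings.
6. Run a little on a standard gel to exclude severe degradation. Accept a smear of several kilobases and submit the sample, as library preparation will fragment it further anyway.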